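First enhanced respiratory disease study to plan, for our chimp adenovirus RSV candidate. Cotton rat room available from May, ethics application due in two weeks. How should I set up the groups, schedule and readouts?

I'd start with seven groups of eight cotton rats, six to eight weeks old and balanced for sex. Give three groups your candidate at the full dose and two lower doses, chosen to allow lung breakthrough in primed animals. The others are formalin-inactivated RSV as the positive control, prior intranasal RSV infection, vehicle or irrelevant vector, and unchallenged animals. Add a formalin-treated mock preparation if you can, to account for cell culture antigens.

Vaccinate intramuscularly on day 0, boosting on day 28 if that matches your clinical plan. Give the inactivated vaccine on both days. Bleed before each dose and before challenge on day 49, using about 10^5 PFU intranasally in 100 microliters. Harvest on day 54. A2 is the usual strain, but a potent A2-based vector can protect nearly every seropositive lung against it, even at low doses. For breakthrough, pilot a subgroup B strain such as Wash 18537 with doses where about three quarters seroconvert, since this may vary by vector.

Make blinded histopathology the primary readout, scoring alveolitis, interstitial pneumonia, peribronchiolitis and perivasculitis on formalin-inflated lung. Tie off lobes first for virus titers and IL-4, IL-5, IL-13 and interferon gamma mRNA. Add nasal titers and neutralizing and F-binding antibodies. Analyze seropositive, infected animals separately.

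Write both strains, the dose-finding pilot, larger low-dose groups and an optional delayed challenge cohort into the ethics application, because complete protection at every dose leaves the safety question open. Include humane endpoints and a power calculation on alveolitis. Source a proven inactivated lot now, since the study is uninterpretable if that control fails, and seek regulatory feedback before May.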